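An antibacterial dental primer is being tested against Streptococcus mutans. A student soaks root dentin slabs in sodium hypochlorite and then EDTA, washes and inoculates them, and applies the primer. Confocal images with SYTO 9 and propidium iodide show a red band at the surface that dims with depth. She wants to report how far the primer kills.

**Does the band establish killing?**

No. Hypochlorite, especially with EDTA, can leave bacteria-free dentin staining red in this same fading pattern, inflating red/total fluorescence.

**What should she change?**

She should prepare new slabs without hypochlorite, using saline, brief sonically activated 17% EDTA and ultrapure water. Washing cannot repair the old ones.

**How can she check her existing images?**

Evidence for the effect is limited, so she should process and image uninoculated slabs identically. Red there is background. If it cannot be distinguished from bacteria inside tubules, she should measure killing by culture.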